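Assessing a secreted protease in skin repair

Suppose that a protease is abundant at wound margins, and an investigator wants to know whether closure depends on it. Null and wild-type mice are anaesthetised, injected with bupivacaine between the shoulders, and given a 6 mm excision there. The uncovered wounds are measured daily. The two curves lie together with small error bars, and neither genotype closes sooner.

These data cannot establish that the protease is dispensable. A shared treatment cancels only if it affects both groups equally. Bupivacaine can hold back closure for days after sensation returns, depriving wild types of their advantage. Wounds may then catch up and close on schedule. Small error bars offer no protection against this bias.

The remedy is to repeat the comparison with and without the drug. Randomly allocate each genotype to bupivacaine or saline in one concurrent experiment, with common alternative pain relief chosen with a veterinarian. Express each wound as a fraction f(t) of its initial area, and sum [f(t) + f(t+1)]/2 across the five intervals from day 0 to day 5. Using one value per mouse, estimate (null − wild type) under saline minus (null − wild type) under bupivacaine, with its confidence interval. Masking is indicated if the drug slows wild types and narrows the gap.

Support for this effect is limited and laboratories disagree, so test it in your own model. Meanwhile, name the anaesthetic when reporting, and describe the protease's role as unresolved.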